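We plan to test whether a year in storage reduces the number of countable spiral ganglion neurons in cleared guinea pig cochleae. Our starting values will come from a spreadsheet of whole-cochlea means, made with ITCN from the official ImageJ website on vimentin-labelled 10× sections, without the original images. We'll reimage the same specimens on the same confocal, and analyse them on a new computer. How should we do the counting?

Variation between animals would be the usual concern, but each specimen is its own control.

What may change between your time points is the software installation. Two programs with one name needn't be equally strict about what they detect, and a change in strictness between measurements looks just like a change in the sample.

Your starting values come from the ITCN version that reportedly has no threshold option and works at 0.0. It gives about 1.6 times the human count, probably by treating weak peaks as neurons. Count accurately next year, and perfectly preserved specimens would seem to have lost nearly 40% of their cells.

Install the other version, from UC Santa Barbara, and count at threshold 0.1, outlining Rosenthal's canal in about five mid-modiolar sections per region. Since you can't recount the originals, multiply the spreadsheet means by about 0.63, leaving the new counts unscaled. That factor is rough, so also run some new areas from every turn at 0.0 and have them counted blind by hand. The manual total divided by the automated total gives your own factor. Get it from freshly cleared tissue as well if you can, because storage might alter the ratio, and use the fresh value to convert the spreadsheet.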